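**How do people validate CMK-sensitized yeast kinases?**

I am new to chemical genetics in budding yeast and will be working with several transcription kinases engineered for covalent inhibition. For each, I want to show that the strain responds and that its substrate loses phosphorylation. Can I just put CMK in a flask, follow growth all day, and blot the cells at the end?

**Best answer:** That would give you a misleading blot and possibly a false negative for growth. With sensitized Bur1, Ctk1 and Kin28, a dose in liquid knocks phosphorylation down within 15 minutes, but some or all is back after 60–90.

Separate the two jobs. For growth, spot a threefold series of each strain next to its parent on YPD with 10 µM CMK, plus a DMSO plate. Bur1 and Kin28 strains stay blocked for days, while Ctk1 gives smaller colonies, best seen at 16°C. In practice a flask works for Kin28 growth, but Bur1 cells carry on dividing.

For the blot, use 20 µM in liquid and harvest at 15 minutes. Topping up every 20–30 minutes helps arrest, though you would have to prove by blot that it also keeps phosphorylation low.

Not every lab sees the same thing, and other kinases are an open question. Check each strain against its parent at 0, 15, 60 and 90 minutes, then harvest inside the window where its signal is down.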